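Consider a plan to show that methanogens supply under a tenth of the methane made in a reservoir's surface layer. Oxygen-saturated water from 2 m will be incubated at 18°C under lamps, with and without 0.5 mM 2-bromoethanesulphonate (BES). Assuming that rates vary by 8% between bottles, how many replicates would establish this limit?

The calculation would equate a small drug effect with a small target. Yet a drug that acts on two processes reports their sum, however often it is measured. Guanidine, used to inhibit the yeast chaperone Hsp104, also hinders growth at room temperature, and more plates would never separate those actions.

In illuminated, oxygenated lake water, BES can boost methane production, even many-fold where methanogen activity is undetectable. If it removed 1 nM per hour of methanogenesis and provoked 1 nM per hour elsewhere, the rates would match and the claimed limit could be false.

No number of replicates is therefore enough. Use triplicates at several times within the first day, and spend the remaining effort on methanogen mcrA genes and transcripts in untreated bottles, at the start and end. Their absence, with adequate detection limits, supports a minor contribution. Without such evidence, report only the net effect of BES.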